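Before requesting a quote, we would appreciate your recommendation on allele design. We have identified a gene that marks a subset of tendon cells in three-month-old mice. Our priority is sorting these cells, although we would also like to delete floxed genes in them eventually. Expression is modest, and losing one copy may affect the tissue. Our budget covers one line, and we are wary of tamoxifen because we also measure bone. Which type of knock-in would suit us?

We recommend inserting a bright fluorescent protein and an inducible Cre at the endogenous stop codon, separated by 2A peptides, for example P2A-tdTomato-T2A-CreERT2. This preserves the coding sequence and lets you sort cells currently expressing the gene without tamoxifen or further crosses. Use 2A because an IRES usually lowers downstream expression, retain the native 3' UTR, and have any selection cassette removed.

We would accept CreERT2 despite your concern because a marker of an adult subset may well be expressed more broadly during development. Tendon, cartilage and bone share progenitors, so constitutive Cre could delete in the very bone you measure, or throughout the body if the gene is briefly active in the early embryo. Tamoxifen does affect bone, even at low doses, but you would need it only for deletions and can control for it. Pilot two or three doses across 10 to 75 mg/kg, use the lowest that deletes your allele, treat Cre-negative littermates identically, and allow at least four weeks before measuring.

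If tamoxifen is unacceptable, substitute trimethoprim-stabilized DHFR-Cre, accepting more background recombination and much less experience in tendon. Constitutive Cre is the better choice only if expression stays within your subset throughout development. Fetal and adult staining would miss an early pulse, so also check transcriptomes stage by stage from the oocyte through early post-implantation development. Early transcripts are a warning rather than proof, and even a clean profile needs confirming in the first Cre reporter litter, after your budget is spent. Doxycycline systems help little, since they need another allele and the drug also affects bone and collagen turnover.

The main risk is a dim signal against autofluorescent tendon digests. Set gates on wild-type tendon, and use a viability dye and a 561 nm laser. Should direct fluorescence prove too weak, the same line crossed to a green Cre reporter such as Ai6 will give bright cells after tamoxifen, in a sorting cohort kept separate from your bone studies.

Before ordering, check that the protein tolerates a C-terminal addition, because 2A leaves about 20 amino acids behind, and that the tendon isoform uses your chosen stop codon. If the terminus is essential, replace the first 2A with an IRES. Ask that the quote cover an insert of about 3.5 kb, full sequence verification and germline transmission.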